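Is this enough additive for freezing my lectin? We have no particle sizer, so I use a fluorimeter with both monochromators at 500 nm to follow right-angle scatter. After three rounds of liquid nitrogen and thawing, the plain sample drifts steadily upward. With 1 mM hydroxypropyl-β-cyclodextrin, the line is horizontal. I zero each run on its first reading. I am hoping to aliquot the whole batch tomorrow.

You can't tell yet. Clumps formed during those cycles would dominate the scatter, and if they simply stopped growing, you would get a horizontal line even with most of the lectin insoluble.

Spin a thawed aliquot hard, ideally in an ultracentrifuge. Divide the supernatant's protein absorbance by that of never-frozen lectin and subtract the result from one to get the fraction lost. Do this from well below 1 mM to around 100 mM, and use the dose where loss vanishes. Some proteins benefit from 1 mM, while others need far more.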